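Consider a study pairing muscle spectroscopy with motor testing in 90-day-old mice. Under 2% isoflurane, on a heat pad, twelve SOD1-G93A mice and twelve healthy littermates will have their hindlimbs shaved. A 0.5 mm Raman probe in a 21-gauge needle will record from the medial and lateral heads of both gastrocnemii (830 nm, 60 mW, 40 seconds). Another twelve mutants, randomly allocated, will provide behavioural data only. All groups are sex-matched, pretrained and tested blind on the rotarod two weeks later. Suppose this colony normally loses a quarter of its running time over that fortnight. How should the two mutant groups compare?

A 21-gauge needle is about 0.8 mm across, which is sizeable for a mouse gastrocnemius, and each muscle is sampled twice. Could the procedure itself shorten running time? A track a few millimetres long occupies roughly 1 to 2 cubic millimetres in a muscle of about 100, so the two together disturb only a few percent of it. The laser delivers 2.4 J per site, but muscle absorbs weakly at 830 nm and scatters the light over millimetres, so any heating should be modest and local.

Soreness might affect running for a day or two. Testing comes two weeks later, however, when small muscle wounds have largely repaired, and SOD1-G93A muscle can still regenerate at this age. A lasting deficit would require extensive damage or injury to a major nerve, which is unlikely with shallow insertions into the muscle belly.

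Both mutant groups should therefore lose about a quarter of their running time, with no difference beyond ordinary variation between animals. The decline in the probed mice can be read as disease progression.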